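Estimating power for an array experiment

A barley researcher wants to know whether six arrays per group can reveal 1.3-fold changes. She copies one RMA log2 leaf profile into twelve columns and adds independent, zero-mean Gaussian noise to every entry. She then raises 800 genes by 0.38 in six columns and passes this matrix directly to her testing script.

On separately hybridized arrays, such one-directional change would raise concern about intensity-dependent skew remaining after RMA. Here, however, every column comes from the same profile, and the changes were added after summarization. Nothing can systematically bend one column relative to another, so no further normalization is needed.

The ordinary analysis is correct. Test each gene, adjust by the Benjamini–Hochberg procedure, and record the fraction of the 800 recovered. Averaging over repeated simulations estimates power under the assumed noise, although real arrays may behave less tidily.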